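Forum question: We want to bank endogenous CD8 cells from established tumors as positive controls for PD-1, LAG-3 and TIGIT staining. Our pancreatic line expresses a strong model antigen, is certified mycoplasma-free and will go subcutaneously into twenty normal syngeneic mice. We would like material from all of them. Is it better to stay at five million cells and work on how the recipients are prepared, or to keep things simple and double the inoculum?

Best answer: People often worry first about contaminated cultures spoiling engraftment, but your mycoplasma certificate covers the usual culprit. Look instead at the fact that the population you hope to collect is hostile to the tissue you need to grow it in. When a defense acts before a graft has settled, supplying more graft leaves that defense in place. Pausing it lets the graft get ahead, and needn't stop it from developing afterward.

In your mice, early CD8 cells could slow or reject even the doubled inoculum, leaving a smaller bank. You might expect depletion to leave only a few bystanders, useless as positive controls. In this pancreatic model, however, the returning cells enter tumors in large numbers and express exhaustion markers, probably because antigen outlasts the antibody.

So take your first option. On inoculation day, inject 200 µg of a validated depleting anti-CD8, such as clone 2.43, intraperitoneally. Twenty mice need 4 mg plus excess, and the dose should not be repeated. Check blood after a few days and weekly thereafter, then collect at roughly three weeks, once counts are back.

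Should anyone borrow the model for immunotherapy, have them treat undepleted controls too and stain tumor-specific cells for CD103. Briefly blocking the implantation response can prevent cures by radiation plus anti-CTLA4, although starting that combination three weeks after anti-CD8 is untested.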